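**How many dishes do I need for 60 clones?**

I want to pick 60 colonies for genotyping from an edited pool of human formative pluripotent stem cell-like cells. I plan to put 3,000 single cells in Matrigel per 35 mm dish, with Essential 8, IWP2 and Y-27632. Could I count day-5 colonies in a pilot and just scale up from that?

**Best answer**

Yes, but change the medium first, or you may be scaling up a culture that mostly dies. Y-27632 by itself doesn't carry these cells through sparse embedding. With serum albumin as well, they survive about as well as they do in CloneR.

Use filter-sterilised Essential 8 containing 10 mg/mL human serum albumin, and add 10 µM Y-27632 and 2 µM IWP2. Suspend your cells in 100 µL of it, mix with 100 µL Matrigel, and give the gel 30–60 minutes at 37°C before covering it with 3 mL of the same medium. Leave everything in for five days.

Not every lab gets the same result, so make your pilot three dishes with albumin and three without. You can drop it if both sets do well.

Then calculate dishes needed = 60 / mean colonies per dish, round up, and allow extra for picking losses. Run the pilot on spare cells, and commit the rest of your edited pool at that same density in the medium the counts support.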